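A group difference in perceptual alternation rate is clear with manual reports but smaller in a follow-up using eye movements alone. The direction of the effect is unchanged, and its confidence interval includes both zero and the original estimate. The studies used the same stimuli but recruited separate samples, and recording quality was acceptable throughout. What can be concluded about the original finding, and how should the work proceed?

The original finding is neither confirmed nor refuted. The follow-up is compatible with both no effect and the original effect, so it does not establish that the difference shrank. Because sample and method changed together, it also cannot show that manual reporting caused the difference. Sampling variation is sufficient to explain the pattern, especially as initial estimates are often inflated.

I would proceed in this order:

1. Compare the two effects directly, estimating the group by study interaction and its interval. A pooled estimate is also useful, provided both methods measure the same thing on the same scale.
2. Check the eye scoring in each group using replay with known physical switches. Even with good recordings, false detections can inflate slow rates while misses lower fast ones, compressing a group difference. Plot detected against true rate. If the groups share a line, divide the measured difference by its slope. Otherwise, correct each with its own line. Report raw and corrected values.
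3. Test the same participants with and without manual reports, counterbalancing order and tracking their eyes throughout. Power the study for a smaller effect than the original, allow more participants for the interaction, and preregister the scoring.

A difference across all measures would support a perceptual explanation. One reliably larger in button presses than in simultaneous eye traces would suggest response criteria or scoring, while one that shrinks during passive viewing would suggest attention or task demands.

If more data are out of reach, report both estimates with their intervals and describe the follow-up as inconclusive, noting that uncalibrated eye scoring may understate the difference.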